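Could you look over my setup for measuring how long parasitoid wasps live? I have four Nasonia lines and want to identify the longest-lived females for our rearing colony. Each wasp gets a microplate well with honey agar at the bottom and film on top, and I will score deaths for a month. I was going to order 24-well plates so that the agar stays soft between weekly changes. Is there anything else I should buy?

Buy enough 96-well plates to change them three times a week. Agar in a sealed well can make the space too wet well before it dries out. In fruit flies, condensed drops appear to cause accidental deaths, some strains suffer far more than others, and bigger wells do not solve it. Your winning line could simply be the one that best tolerates damp. Whether wasps respond likewise is uncertain, so build in a test.

1. Add roughly 170 µL of agar to each well, and wait until it has cooled and lost its surface moisture before covering it.
2. Rehouse every wasp after two or three days, aspirating through a cross cut in the film. Protect this step even if it means fewer wasps.
3. Circulate the air and light the plates evenly.
4. For each line, also keep replicate weekly plates and your usual tubes for the whole month, noting drops and wet bodies.

Adopt weekly changes only if all four lines survive just as well on them. Otherwise, rank the lines using the frequently changed plates.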